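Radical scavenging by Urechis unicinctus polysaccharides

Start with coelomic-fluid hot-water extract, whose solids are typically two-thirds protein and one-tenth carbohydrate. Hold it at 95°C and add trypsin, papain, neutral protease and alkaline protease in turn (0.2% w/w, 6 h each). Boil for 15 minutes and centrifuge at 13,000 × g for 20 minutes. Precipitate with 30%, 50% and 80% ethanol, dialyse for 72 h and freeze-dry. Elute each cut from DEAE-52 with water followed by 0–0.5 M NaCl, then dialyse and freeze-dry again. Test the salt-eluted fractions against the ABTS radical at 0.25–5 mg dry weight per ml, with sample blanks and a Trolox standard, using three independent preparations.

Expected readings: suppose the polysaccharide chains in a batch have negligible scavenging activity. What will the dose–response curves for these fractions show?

Your doses are in dry weight, so the curves reflect polysaccharide activity only if everything else in that weight is inert or removed. You start with nearly seven times as much protein as carbohydrate, and the proteases are your only dedicated means of removing it. At 95°C they will denature within minutes or less, even the relatively tolerant papain, so little digestion will occur.

Boiling and spinning will remove some protein, but this material has already stayed soluble in hot water. Much of it will precipitate with ethanol, remain in the dialysis bag and, if acidic, elute from DEAE with salt. The added enzymes contribute little by comparison.

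Tyrosine, tryptophan and cysteine residues readily reduce the ABTS radical, and even 10% protein would mean 0.5 mg/ml at your top dose, enough for a substantial signal. This error does not cancel, because sample blanks correct only for colour and turbidity, while Trolox only sets the scale.

Expect reproducible, dose-dependent scavenging despite inactive polysaccharides, possibly approaching saturation in the protein-rich fractions. Digest at each enzyme's working temperature and pH (roughly 37°C for trypsin and 45–60°C for the others), measure protein and carbohydrate in each fraction, and check whether activity falls as protein is removed.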